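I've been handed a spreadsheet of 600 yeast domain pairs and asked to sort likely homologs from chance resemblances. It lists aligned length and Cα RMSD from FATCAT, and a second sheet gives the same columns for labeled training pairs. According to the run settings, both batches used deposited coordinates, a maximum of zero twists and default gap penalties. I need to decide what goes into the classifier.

Can I trust that RMSD column? I would worry if fragments had been moved independently, because that lets unrelated domains fit closely and blurs the classes. I would then have to refit the matched residues as one body from the original coordinates. But these runs allowed zero twists, so every value already comes from a single rigid superposition, and refitting would just repeat it.

I'll use the columns as supplied, score each pair as RMSD − m × length, choose m and a cutoff from the training sheet, and call the low scorers likely homologs.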